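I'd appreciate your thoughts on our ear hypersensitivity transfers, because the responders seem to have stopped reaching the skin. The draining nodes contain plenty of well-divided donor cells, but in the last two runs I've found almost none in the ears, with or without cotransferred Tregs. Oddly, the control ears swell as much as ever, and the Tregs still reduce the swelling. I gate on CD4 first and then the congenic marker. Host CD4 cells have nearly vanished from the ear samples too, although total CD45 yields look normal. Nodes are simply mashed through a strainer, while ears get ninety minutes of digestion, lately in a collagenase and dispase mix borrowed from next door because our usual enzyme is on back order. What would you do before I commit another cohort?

The dispase is almost certainly cleaving CD4. Host CD4 cells vanished too and swelling is unchanged, so your responders are probably still there.

1. Regate your existing ear files on CD45 and the congenic marker, skipping CD4. This may rescue both runs.
2. Split a mashed node and incubate for ninety minutes with or without the borrowed mix, then stain your full panel. That confirms the cause and reveals other sensitive markers.
3. Switch to dispase-free collagenase IV or D, around 1 to 2 mg/ml with 0.1 mg/ml DNase I, for 60 to 90 minutes at 37°C. Test it on a spare inflamed ear, split and finely minced.

If you're stuck with the mix, gate on congenic-positive, TCR beta-positive cells, provided both stains survive your test.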